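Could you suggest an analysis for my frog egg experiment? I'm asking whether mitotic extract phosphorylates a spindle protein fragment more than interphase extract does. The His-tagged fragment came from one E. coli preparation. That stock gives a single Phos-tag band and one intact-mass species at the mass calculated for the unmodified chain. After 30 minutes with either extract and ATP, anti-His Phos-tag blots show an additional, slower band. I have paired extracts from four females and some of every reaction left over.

A standard paired comparison of the endpoint fractions will work here.

Bacterially produced substrates sometimes carry phosphate from the host, in which case part of the final shift predates the assay. Your stock runs as one band and has the unmodified mass, so you have already established that its starting phosphorylation is below detection. There is no reason to dephosphorylate and repurify it, and there is no starting shift to subtract.

1. Put the mitotic and interphase reactions from each female on the same blot. Use an exposure at which neither form of the fragment saturates the detector.
2. Identify the unshifted form by its match to the stock. Measure it and the slower form, correcting each for nearby membrane background.
3. Express each lane as shifted signal divided by the sum of shifted and unshifted signal. With this stock, that value is the net fraction phosphorylated during the incubation.
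4. Run some leftover material on an ordinary gel to check that the fragment is intact and similarly loaded. Confirm from your records that paired reactions contained equal extract protein.
5. Verify that phosphatase collapses the new band. If your leftovers are already in SDS sample buffer, use a fresh reaction for this routine check.
6. Subtract the interphase fraction from the mitotic fraction for each female. Plot all four pairs, and report the mean difference with a confidence interval. Repeat blots of the same reaction do not add biological replicates.
7. If both extracts have shifted nearly all the substrate, try a shorter incubation, because a plateau can hide a difference in rate.

A consistently larger mitotic fraction supports greater net phosphorylation in mitotic extract. It reflects kinases and phosphatases acting together, so naming the enzyme responsible would take a separate experiment.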